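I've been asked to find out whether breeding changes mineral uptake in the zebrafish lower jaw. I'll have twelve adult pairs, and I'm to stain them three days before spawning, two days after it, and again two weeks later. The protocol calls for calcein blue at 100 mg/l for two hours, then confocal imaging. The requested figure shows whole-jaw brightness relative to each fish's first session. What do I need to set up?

A calcein image of an adult jaw contains skin fluorescence as well as bone fluorescence. The dye stains the keratinized caps of breeding tubercles, and individual discs or rows can go dark overnight and become stainable again 7–14 days later. Cap shedding is the likely cause, though that connection hasn't been demonstrated directly.

My schedule makes this awkward. I should expect shedding particularly after spawning, and a dip followed by recovery would look just like the bone response I'm seeking. Normalizing to the first session won't help, and neither will subtracting a prestaining image, because the skin contribution changes between visits.

So before pairing anyone, I'll stain a few males and females of the study age and view them from below and sideways at my bone settings. If superficial discs or rows glow, I'll calculate values with and without them, and exclude them if the difference matters. If none glow, I'll restain after two weeks, and a second negative will let me skip masking for this age and protocol. If there's no time for the pilot, I'll exclude them anyway. I'll also record every spawning date.

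My first attempt at exclusion will be by depth. I'll collect stacks from the skin surface into the bone with fixed settings, and use orthogonal views to distinguish caps from bone. I'll set the boundary separately in each stack and mask the epidermis before projecting, since a projection merges the layers. Then I'll subtract background from the mean intensity of a bone region defined by landmarks.

If I lose confocal access, I'll try working by position. That means mapping tubercles in both reflected light and fluorescence, watching for shallow, freshly shed ones. I'll omit every area they occupy at any session, plus a margin for glow, and sample background outside it. The figure will then follow one region that stays clear in both sexes at all three sessions.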